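When does a preparation stop representing its source? An antibody column captures only some molecules of a sugar-coated antigen. They look correctly folded, but can bind other antibodies differently from the original mixture, probably because their sugars differ.

Likewise, spinning debris out of detergent-free worm homogenates removes membrane-bound protein, sometimes more in one genotype, creating apparent depletion despite good loading controls. Both preparations select in ways that routine checks overlook.

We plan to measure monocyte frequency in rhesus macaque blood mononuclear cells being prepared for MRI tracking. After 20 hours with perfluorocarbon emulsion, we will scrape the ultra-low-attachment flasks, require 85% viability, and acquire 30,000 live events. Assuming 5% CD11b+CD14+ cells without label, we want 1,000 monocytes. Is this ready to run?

The plan trusts a harvest to preserve proportions, although whatever is hardest to retrieve becomes underrepresented.

| Role | Antigen | Worms | Blood cells |
|---|---|---|---|
| Selection | Column | Spin | Scraping |
| Overlooked material | Flow-through | Pellet | Possibly attached monocytes |
| False comfort | Folding | Loading control | Viability |

The count could therefore fall short. In human cultures, overnight labeling can lower the CD11b+CD14+ fraction roughly 8- to 17-fold despite these precautions and stable viability. Adherence and CD14 internalization are both candidate causes.

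For macaques this is a suspicion, so first compare labeled and unlabeled cultures from several animals. Borrow the human allowance of 5–12% of baseline provisionally, acquiring 400,000 live events. Score monocyte recovery separately, counting absolute yields and cells released by cold EDTA, and include a macaque-validated identification that does not need CD14.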